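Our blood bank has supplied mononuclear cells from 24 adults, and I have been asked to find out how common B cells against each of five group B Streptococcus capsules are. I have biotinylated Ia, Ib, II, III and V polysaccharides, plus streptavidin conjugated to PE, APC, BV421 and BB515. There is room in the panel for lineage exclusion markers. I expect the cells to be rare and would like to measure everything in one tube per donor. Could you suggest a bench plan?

Your most important extra reagent is unlabelled anti-Siglec-9, such as R&D Systems MAB1139. All five capsules display α2,3-linked sialic acid, which seems to let some B cells catch them through Siglecs. Those cells inflate frequencies even with lineage exclusion, a decoy or two labels per antigen, since they are B cells attaching to the actual polysaccharide.

Your four dyes make six pairs. Allocate five to serotypes and leave the sixth unused. For each single-colour reagent, add streptavidin in small portions until there are four moles of polysaccharide per mole of streptavidin. Quench using 28 µM biotin, and spin for five minutes at 2,500 × g before taking the supernatant.

Keep the cells on ice throughout. Begin with 20 minutes in PBS containing viability dye and Fc block. Wash with PBS containing 0.5% BSA and 2 mM EDTA, allow 20 minutes for surface antibodies, and wash once more.

Now add the anti-Siglec-9 at 10 µg/mL. I would allow 15–20 minutes and leave it in, although neither choice is established. Remove a portion as your no-multimer control. Stain the remainder for 30 minutes, titrating the multimers around 2.5 µg/mL, then wash and acquire.

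For each frequency, divide the B cells showing precisely the allocated pair, with both other dyes negative, by total B cells. Keep a separate tally of cross-reactive cells, as some may be genuine. The unused pair estimates your detection limit, which can reach about one in 100,000 B cells.

Run three checks first:

1. Divide a sample and omit the blocker from half, because its benefit rests on little evidence. The blocked half should have fewer cross-reactive cells but retain its single-serotype populations.
2. Compete with unmodified polysaccharide for 30 minutes, initially at 100 µg/mL. Only the corresponding serotype should drop. Try a mismatched capsule too, since competition can also occur at Siglecs.
3. Verify that beads coated with each antiserum pick up only their own probe.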